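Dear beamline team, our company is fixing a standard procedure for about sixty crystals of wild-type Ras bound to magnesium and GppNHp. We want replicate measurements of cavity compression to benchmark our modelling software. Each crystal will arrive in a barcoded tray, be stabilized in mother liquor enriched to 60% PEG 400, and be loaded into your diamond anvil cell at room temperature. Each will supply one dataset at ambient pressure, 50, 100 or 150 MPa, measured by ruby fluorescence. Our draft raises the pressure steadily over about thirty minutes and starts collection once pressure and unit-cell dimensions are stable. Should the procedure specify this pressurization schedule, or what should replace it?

I picture a crystal leaving its tray and entering 60% PEG 400. It may lose water and shrink, altering its cavities before any pressure is applied. But every crystal gets the same treatment, including the ambient controls, so that becomes a shared starting state. The concentrated precipitant should also discourage dissolution during loading and waiting, and the liquid should remain hydrostatic at these pressures.

Then comes the ramp. Ras with GppNHp exchanges between conformations, and pressure can shift their populations. If the crystal crossed a cooperative transition, the route could affect its order and final structure. With a ceiling of 150 MPa, though, I expect mostly small, continuous compression, and I have no specific reason to design around a transition. Thirty minutes is long compared with switch-region motions, and waiting for a stable unit cell allows for slower solvent redistribution. Extra holds or pressure cycling would add time without an evident benefit. GppNHp hydrolysis should be negligible over this wait.

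During collection, radiation damage could expand the cell and mask compression. Each crystal supplies only one dataset, however, so dose does not accumulate along the pressure series. Roughly fifteen crystals per pressure should also reveal the variation between specimens, and I see little reason for such gentle loading to leave only an unusual set of survivors.

What I trust least is the pressure assigned to each dataset. The ruby line moves only about 0.018 nm for 50 MPa, while one degree of warming moves it about 0.007 nm. A small temperature drift could therefore imitate much of a pressure step, whatever ramp I chose.

I would specify the schedule as drafted, raising pressure steadily over about thirty minutes and collecting once pressure and unit-cell dimensions are stable. My one precaution is to correct each ruby reading for the measured cell temperature against an ambient-pressure reference. I am reasonably sure this schedule is sound up to 150 MPa.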